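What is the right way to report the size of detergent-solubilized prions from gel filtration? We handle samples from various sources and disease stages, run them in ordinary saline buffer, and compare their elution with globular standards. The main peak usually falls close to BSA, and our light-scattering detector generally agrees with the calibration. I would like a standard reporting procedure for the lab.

Run each load and its peak fraction on a sucrose or iodixanol velocity gradient before assigning any size. Include monomer, size standards and a gradient containing detergent. Match sample density to the gradient top so that particles cannot gather and reaggregate there. Small oligomers remain high, while multimers travel down.

Your two readings can agree and both be wrong. Large prions seem to bind the matrix until the sample's micelles, eluting near BSA, dislodge them. The same micelles can supply most of the scattering. Inject detergent alone to see whether it reproduces that signal, and repeat the separation with detergent in the buffer. Earlier elution suggests adsorption.

Experience differs between labs, so verify this for each preparation. Protease-resistant particles from late-disease brain are mostly multimers, with estimates from hundreds of kilodaltons to megadaltons. Early infection and fresh in vitro amplification can yield predominantly small oligomers.

Keep the calibrated size when elution is unaffected by buffer detergent and agrees with sedimentation. Otherwise, give the sedimentation bound. Always list source, stage and standards, and mark unchecked samples "size undetermined".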